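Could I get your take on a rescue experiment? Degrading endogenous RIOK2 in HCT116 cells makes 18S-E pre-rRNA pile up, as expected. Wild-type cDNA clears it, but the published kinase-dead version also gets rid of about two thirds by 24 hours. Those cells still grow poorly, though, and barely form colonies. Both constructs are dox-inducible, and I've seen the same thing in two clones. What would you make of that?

My best bet is that kinase-dead RIOK2 supports slow 40S maturation, enough to clear much of the backlog but too little to sustain growth. Overexpression could amplify any residual activity, and would affect both clones. The rescue doesn't show that catalysis is dispensable, since a "dead" mutant may still split one ATP and retain the products. Check whether the assay that defined yours could detect a single turnover.

However, 18S-E also falls if it is degraded or sick cells make less pre-rRNA. Reprobe for 47S, 30S and 21S, then use a pulse-chase to see whether new 18S appears, including a no-dox control.

I'd also titrate both constructs to endogenous levels, confirm that endogenous RIOK2 stays depleted, and sample at 4, 8 and 24 hours. If only the mutant loses rescue, overexpression was masking its defect.

If 18S production is normal, check NOB1 and PNO1 recycling, whether the mutant stays stuck on 40S, and whether new subunits enter polysomes before proposing a separate role in growth.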